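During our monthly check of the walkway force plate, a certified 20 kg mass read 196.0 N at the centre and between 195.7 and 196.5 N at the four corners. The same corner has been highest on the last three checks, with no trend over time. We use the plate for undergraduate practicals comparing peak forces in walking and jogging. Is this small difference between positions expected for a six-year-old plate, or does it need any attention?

That difference is normal, and the plate needs no attention. A 20 kg mass should read about 196.2 N, so every position is within about 0.3% of the expected value. One corner reading consistently highest usually reflects a tiny difference in sensor sensitivity or mounting, and the lack of a trend is reassuring.

It will make no difference to your practicals. Peak vertical force is roughly 1.1 to 1.2 times body weight in walking and 2 to 2.5 times in jogging, and students will vary far more from step to step than your plate does between corners.

Keep doing the monthly check, and zero the unloaded plate before each session. If you have no manufacturer's tolerance to hand, an error of about 1% (2 N with this mass) or a steady drift is a sensible trigger for a closer look. In that case, check first for grit in the surrounding gap, contact with the walkway or loose mountings, and ask about recalibration only if the error remains.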